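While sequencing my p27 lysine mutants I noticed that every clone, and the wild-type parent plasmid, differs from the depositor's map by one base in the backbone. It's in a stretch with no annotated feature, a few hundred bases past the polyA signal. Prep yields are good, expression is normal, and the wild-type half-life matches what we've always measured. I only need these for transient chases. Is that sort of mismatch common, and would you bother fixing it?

Yes, it's common, and I wouldn't fix it. Depositors' maps are often assembled from older vector sequences, with only the insert and junctions actually checked, so small backbone differences turn up all the time. Because your parent plasmid has the same base, your mutagenesis didn't introduce it, and your wild type and mutants remain properly matched.

An unannotated base that far past the polyA signal is very unlikely to matter, and your normal yields, expression and half-life cover what you need for transient chases. Note the difference in your own copy of the map so nobody puzzles over it later, and go ahead with the experiments.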